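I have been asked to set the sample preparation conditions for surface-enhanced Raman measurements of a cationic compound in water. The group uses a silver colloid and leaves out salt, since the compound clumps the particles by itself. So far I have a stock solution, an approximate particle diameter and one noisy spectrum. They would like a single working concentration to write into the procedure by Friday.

If the compound does the clumping, then my dose decides what kind of aggregates I get. That can matter more than how many molecules I supply, so saturating the surface could cost me most of the signal. Berberine on hydroxylamine-reduced silver is the case to remember: it is strongest around 1 µM, several times weaker from 10 to 100 µM, and invisible at 0.1 µM. I cannot assume those numbers carry over to another compound or colloid.

Could I calculate a monolayer from the diameter? I would need the particle concentration, and reasonable estimates can move the answer more than tenfold. That is too loose for a narrow peak.

I will therefore make fresh mixtures at 0.1, 1, 10 and 100 µM, measure them at the same age, and plot the area of one resolved band. Each also gets an extinction spectrum. I want the strongest long-wavelength aggregate band, near 700 nm in berberine's case, since even overdosed samples show some aggregation. Then I will add points around the winner, treating differences of 5-10% as ordinary scatter.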